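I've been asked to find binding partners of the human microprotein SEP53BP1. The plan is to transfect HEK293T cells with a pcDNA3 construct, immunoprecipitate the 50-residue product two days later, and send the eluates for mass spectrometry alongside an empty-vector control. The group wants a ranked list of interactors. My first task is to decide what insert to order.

An interactor list means nothing without bait, so expression comes first. My reflex would be to order just the ORF with its Kozak context. In this vector and cell line, though, that insert makes plenty of mRNA and no detectable protein. RT-qPCR would reassure me while I risked cataloguing whatever sticks to beads.

I need the native leader of the V3 transcript in front, all of its roughly 400 nucleotides. It brings up the protein even with its two upstream AUGs present, and changing both to GCG raises the yield further. I won't shorten it to save on synthesis, since yield drops as the 5′ end is cut back. Unrelated sequence of matching length and GC content is no substitute either.

Before booking instrument time, I'll blot a small transfection next to empty vector and a version with the microprotein's start codon mutated, which should lack the band. The insert I'm ordering is the complete V3 leader with both AUGs changed to GCG, followed by the ORF.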